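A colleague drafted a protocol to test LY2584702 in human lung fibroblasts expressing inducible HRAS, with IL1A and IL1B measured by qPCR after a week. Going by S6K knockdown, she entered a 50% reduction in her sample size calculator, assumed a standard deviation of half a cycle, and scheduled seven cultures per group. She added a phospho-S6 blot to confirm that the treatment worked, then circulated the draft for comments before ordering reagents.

The arithmetic is correct, but the 50% entry needs to change. Inhibitor treatment should be expected to do much less than knockdown or mTOR inhibition. During RAS-induced senescence, LY2584702 shuts down S6 phosphorylation while lowering these two transcripts only slightly. Knockdown of S6K1 or S6K2 alone does nearly the reverse, reducing cytokines with little effect on phospho-S6. A clean blot would therefore lend no support to her assumption.

She should substitute an estimate for this compound and endpoint. Lacking one, a 20% reduction is a sensible planning choice, although it is not a measured value and the change could be undetectable. The evidence is limited to this drug in one human fibroblast model, which makes a local pilot worthwhile.

The conversion δ = −log2(1 − r), where r is the fractional reduction, shrinks her target from one cycle to 0.32. At 80% power and two-sided α = 0.025 for each gene, an unpaired design takes about 19(σ/δ)² + 2 cultures per group. With her within-group standard deviation σ of 0.5, seven becomes about 48.

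Pairing may reduce that burden. She should split each independent pilot induction between vehicle and drug, obtain the standard deviation s of the paired ΔCt differences, and plan about 9.5(s/δ)² + 3 pairs. Should that remain too costly, the stated objective should be to exclude a large reduction using a confidence interval.

The draft also needs two positive controls, combined S6K1/2 knockdown and an mTOR inhibitor. She can begin with 25 nM Torin1 and 2 µM LY2584702, replenishing both at two-day intervals. Alongside the phospho-S6 blot, she should establish that LY2584702 spares phospho-4EBP1 and that the cells remain arrested.

If those checks pass and the controls lower the transcripts, she can report a weak drug response with confidence. She should not conclude that the cytokines are independent of S6K.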